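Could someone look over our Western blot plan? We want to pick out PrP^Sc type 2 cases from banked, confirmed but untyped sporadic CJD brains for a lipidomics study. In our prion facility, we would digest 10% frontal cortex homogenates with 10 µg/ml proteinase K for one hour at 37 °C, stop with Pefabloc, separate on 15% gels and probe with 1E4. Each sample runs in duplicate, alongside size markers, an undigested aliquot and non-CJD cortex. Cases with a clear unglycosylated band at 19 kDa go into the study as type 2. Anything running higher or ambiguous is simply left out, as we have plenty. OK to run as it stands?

The size criterion is sound, since unglycosylated type 2 runs near 19 kDa and type 1 near 21 kDa, and a 15% gel should separate them. With plenty of brains, losing good cases costs little. What matters is whether a wrong case could give a clear 19 kDa band.

Types 1 and 2 coexist in a substantial minority of sporadic CJD brains. I would normally expect a doublet to expose those, but that requires an antibody that sees both fairly. The 1E4 epitope, around residues 97 to 108, lies right at the N terminus of the type 2 fragment and is less accessible in the longer type 1 fragment. A minor type 2 component could therefore dominate the blot.

Then I notice that 10 µg/ml proteinase K is mild for a 10% homogenate. Cleavage is ragged, so even type 1 tissue might retain minor fragments near 19 kDa that a stronger digest would remove and that 1E4 would emphasize. Duplicates would reproduce this, and non-CJD cortex only checks digestion of normal PrP. Excluding ambiguous lanes would not help, because the misleading ones could look clean.

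I think there is a substantial risk of admitting mixed or mainly type 1 cases, though I cannot say how many, so I would not run it as written. I would digest with about 100 µg/ml proteinase K and type with 3F4, which sees both forms, accepting only cases with a 19 kDa band and no 21 kDa partner.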